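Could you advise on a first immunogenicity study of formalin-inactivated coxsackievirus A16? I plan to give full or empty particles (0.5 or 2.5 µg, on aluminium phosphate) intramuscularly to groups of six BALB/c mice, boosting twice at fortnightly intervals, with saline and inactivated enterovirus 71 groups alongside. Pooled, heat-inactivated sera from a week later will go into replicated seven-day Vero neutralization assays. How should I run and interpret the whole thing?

Suppose the study ranked the particles wrongly although saline sera were negative and the enterovirus 71 sera behaved as expected. Those controls cannot see what was in each vaccine fraction. An empty preparation containing 10% full particles would deliver 0.25 µg of them at the high dose, half the low full-particle dose. That could explain a weak response, but hardly equal responses at both doses. Well-separated fractions make this unlikely to dominate, and electron microscopy and VP0 versus VP2 patterns can check them.

Formalin or storage could also alter neutralizing epitopes, especially on the less stable empty particles. This is plausible, but poor neutralization would still correctly describe that vaccine preparation. It would only mislead if generalized to all empty capsids.

Pooling hides the distribution of responses. One mouse with a titre of 256 among five nonresponders would give a pool near 40. Such unevenness is less likely after three adjuvanted doses, but replicate wells cannot reveal it, so individual aliquots should be kept.

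The design is suitable for a first screen. Confirm inactivation, match protein and adjuvant doses, and collect prebleeds. Test twofold serum dilutions against about 100 TCID50, with back-titration, positive serum, serum-only and cell controls, and report 50% endpoints. Full particles will probably neutralize better, empty particles weakly or undetectably, and both control groups negligibly. Treat differences of fourfold or more as leads to confirm in individual sera, and twofold differences as unresolved. Positive titres establish neutralizing immunogenicity against the tested strain, leaving breadth and protection for later work.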